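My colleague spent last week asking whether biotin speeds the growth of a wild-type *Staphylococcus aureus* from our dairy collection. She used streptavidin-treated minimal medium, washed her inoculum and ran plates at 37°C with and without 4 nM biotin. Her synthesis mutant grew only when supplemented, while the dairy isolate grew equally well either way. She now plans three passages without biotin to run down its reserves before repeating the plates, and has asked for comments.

**Review.** Change the temperature before spending time on starvation. The mutant's behaviour already indicates that the medium and washing leave too little biotin to support growth. The untested choice is 37°C. An organism that makes a vitamin can be indifferent to the supplement at its optimum and still profit from it elsewhere. For this species, a growth rate around one and a half times the unsupplemented rate is plausible at 30°C.

She should rerun the same two treatments at 30°C, keeping the mutant control and starting from washed cells at OD600 0.0001. About 40 hours should be set aside. She can refine that estimate with lag + doubling time × log2(target OD/starting OD), using the slower culture. For each well, she should regress ln(blank-corrected OD) on time during exponential growth and convert the slope to a doubling time with ln2/slope.

Findings elsewhere are conflicting, so she should confirm any difference with independent cultures of this isolate. For now, her notes should say only that no benefit was detected in this medium at 37°C.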